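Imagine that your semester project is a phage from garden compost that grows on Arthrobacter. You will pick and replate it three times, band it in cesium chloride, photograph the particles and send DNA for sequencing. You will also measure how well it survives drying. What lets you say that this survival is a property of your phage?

Most of us would point to the replating and the matching particles. Yet two dissimilar genomes can pass through all those steps together. We know that from one cyanophage stock, and whether it extends to Arthrobacter is open, so check. Sequence nuclease-treated, purified particles from the stock you dry. Assemble all clean reads de novo, count complete genomes, and map back for leftover viral reads or consistently mixed bases. If you find several genomes, use PCR specific to each on single-plaque lysates and uninfected bacteria. Until it proves single, say that the stock survives drying.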